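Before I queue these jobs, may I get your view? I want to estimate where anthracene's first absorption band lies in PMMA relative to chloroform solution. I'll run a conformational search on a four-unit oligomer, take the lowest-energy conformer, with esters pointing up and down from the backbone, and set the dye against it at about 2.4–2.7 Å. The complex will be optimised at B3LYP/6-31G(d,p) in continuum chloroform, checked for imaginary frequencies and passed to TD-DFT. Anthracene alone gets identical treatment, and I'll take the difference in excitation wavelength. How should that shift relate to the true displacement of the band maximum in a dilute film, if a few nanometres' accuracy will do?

Anthracene's first band is a π–π* transition with no permanent dipole in either state, so its position responds mainly to the polarisability of the surroundings. Chloroform and PMMA have similar refractive indices, about 1.45 and 1.49, which should put the two maxima very close together. Your subtraction also cancels most of B3LYP's sizeable error in the absolute energy, since the same local excitation appears in both jobs.

Could a single conformer mislead you, given how many ester arrangements a film offers? For that, the excitation would have to be sensitive to the direction of nearby dipoles, as it is in a charge-transfer dye. Here, rearranging esters at ordinary contact distances should move it by only a nanometre or two, as a rough estimate. In the film, that variation mostly broadens the band, and averaging conformers would gain you little at your tolerance.

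I would expect a calculated shift of between zero and a few nanometres, matching the true displacement to within the few nanometres you need. Go ahead and queue them.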